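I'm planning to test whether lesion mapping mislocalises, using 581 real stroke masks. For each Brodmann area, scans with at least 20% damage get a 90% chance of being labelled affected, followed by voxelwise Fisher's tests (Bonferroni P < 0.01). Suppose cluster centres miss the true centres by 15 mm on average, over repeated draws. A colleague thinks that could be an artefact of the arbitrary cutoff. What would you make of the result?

On its face, this says that voxelwise mapping puts cluster centres about 15 mm from the region that really causes the deficit. There's a ready mechanism, since strokes follow vascular territories, and voxels routinely damaged alongside the critical area inherit its association with the symptom.

My hesitation was the 20% cutoff, so what would it have to do to manufacture that? It would need to introduce a spatial preference of its own. But the rule counts only damage inside the target and weights every part of it equally. If qualifying lesions tend to clip one side and extend in a particular direction, that comes from the anatomy of real strokes, which is exactly what you're testing. Lowering the cutoff to 10% would admit more glancing lesions, and raising it to 50% would select fewer, larger ones with more collateral damage. Either could change the number of millimetres, but neither removes the tendency of neighbouring tissue to be damaged together. The cutoff also defines the simulated truth, so it isn't mislabelling anyone, and needing partial damage to produce a deficit is a reasonable model. Repeated draws deal with chance labelling, while Bonferroni correction keeps chance voxels out.

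I'd drop my objection, then. The mislocalisation is real, and you can report that significant clusters were displaced by about 15 mm on average under this deficit model in these 581 strokes.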